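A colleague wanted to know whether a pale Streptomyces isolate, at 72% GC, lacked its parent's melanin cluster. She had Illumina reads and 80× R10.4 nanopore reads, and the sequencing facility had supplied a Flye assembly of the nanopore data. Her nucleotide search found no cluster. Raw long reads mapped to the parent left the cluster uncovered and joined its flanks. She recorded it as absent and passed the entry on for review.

Most people would search the supplied assembly first, and here that is right. False absences can arise at extreme GC when an assembler starts from a short-read graph and inherits its gaps. Hers was built from long reads, so Illumina gaps could not have shaped it, and short-read polishing would add little at this chemistry and depth. Assembly results vary between labs, which makes checking the raw reads worthwhile for any strain. She has done that, and they agree. The entry can stand as written.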